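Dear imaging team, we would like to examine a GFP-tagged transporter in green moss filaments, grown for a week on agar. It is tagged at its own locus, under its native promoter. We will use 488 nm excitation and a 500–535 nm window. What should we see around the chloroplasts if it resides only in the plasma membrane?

Overexpression can misplace proteins, but your native promoter makes that unlikely. I would think instead about reading light from a coloured specimen, since its own contribution gets mixed with the target's. When bacteria bleach a wood-derived broth, for example, the lost colour offsets their turbidity and hides growth.

Your chloroplasts would add signal, so you might see rings anyway and wrongly infer dual targeting. In leaf cells, autofluorescence can outline chloroplasts at these settings, although chlorophyll peaks in the red. I suspect that moss does likewise, and a ring shape would prove nothing.

Please bring untagged moss to image identically. We will also compare the rim's fluorescence lifetime with that of your labelled plasma membrane, typically 2–3 ns for GFP. Background should be shorter-lived. Consider the envelope only if the rim matches GFP.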